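When does something found with a structure count as part of it? Loose pigment can accompany a purified photosynthetic complex and appear in its spectrum as though built in. Another gentle purification of both mutant and normal samples shows which differences last.

Likewise, cells perched on an epithelial layer can take up a reporter and be scored as successful delivery to the layer itself. Only a side view separates them. In each case, the measurement pools passengers with members and overstates membership.

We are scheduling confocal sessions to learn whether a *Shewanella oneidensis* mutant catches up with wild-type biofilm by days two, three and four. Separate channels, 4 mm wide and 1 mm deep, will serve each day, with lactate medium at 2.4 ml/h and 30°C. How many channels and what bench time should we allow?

The passengers here are cells that settle without attaching. This flow may let them accumulate, so a growing deposit could be read as recovery. Since height cannot show which cells grip the glass, we follow the pigment example and remove what is loose. The schedule must leave room for that.

1. Add spare wild-type channels for each age. Use them to choose one faster flow and duration that clear drifting cells without tearing structures.
2. Allow time before each session to flush every channel due for imaging identically, with warm medium.
3. Restore the growth flow, and stain with SYTO 9 and propidium iodide.
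4. Claim catching up only if attached, living biomass approaches the wild type's.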